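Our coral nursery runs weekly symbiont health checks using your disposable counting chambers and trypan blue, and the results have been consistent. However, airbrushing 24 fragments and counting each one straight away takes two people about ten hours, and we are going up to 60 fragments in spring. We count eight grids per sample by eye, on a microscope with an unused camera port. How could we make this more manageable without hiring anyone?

Put a camera on that port and count from images. At your current pace, 60 fragments would take two people 25 hours, and imaging frees you from counting while the samples are fresh.

1. Fit a color camera with a matching C-mount adapter. Use the 10× or 20× objective, fix exposure and white balance, and calibrate against the grid.
2. Have one person airbrush while the other stains and photographs, in batches of four to six. Keep your staining time constant, since trypan uptake creeps up with waiting.
3. Batch count in Fiji using size, roundness and color, or try ilastik if debris confuses it. Both are free.
4. Check whether four grids would do by recalculating your old results. About 200 cells gives roughly 7% counting error on density, though small dead fractions need more.
5. Before spring, compare both methods on about 20 samples, including pale and heat-killed ones, then spot-check weekly.

Time each step on your next run. If airbrushing dominates, take a smaller, measured tissue area, or rotate 20 fragments a week while checking all 60 with a color card or PAM fluorometer. Sample any that are paling straight away.

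Where you only need density, fix aliquots in about 2% formaldehyde and count later. Trypan scoring may be able to wait too, since symbionts fixed alive in 10% formalin (about 4% formaldehyde) can still exclude the dye, while those already dead turn blue. Fix with fume extraction, then stain later in 0.16% trypan for five minutes. This isn't well established, so first compare fresh and fixed portions of healthy, heat-killed and mixed samples over your longest planned storage.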